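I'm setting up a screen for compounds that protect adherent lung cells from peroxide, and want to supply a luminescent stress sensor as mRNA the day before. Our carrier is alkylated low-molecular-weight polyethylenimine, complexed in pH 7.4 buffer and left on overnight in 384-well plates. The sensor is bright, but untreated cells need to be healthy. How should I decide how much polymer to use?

Be careful with any quantity that controls both loading and dispersion, because the obvious choice, just enough to load, may satisfy only the first. Underprotected particles gather into masses that probably sediment during a long incubation, so the layer at the bottom gets a heavier dose than intended.

In your screen, a sparing amount of polymer could give a splendid sensor signal from cells already injured before they meet peroxide. Some apparent protectants might then be relieving delivery damage. That is a suspicion for your cells, but it is cheap to check.

An alkylated polycation at a low ratio can aggregate, transfecting harder and killing more than it does with far more polymer. Neither near-total encapsulation nor a zeta potential beyond +40 mV excludes this. Hold the RNA constant, locate the binding plateau by dye exclusion, and try about two, four and eight times that ratio. Measure diameters after your real complexation time, and preferably in medium, before assuming that any is gentle. Where you find micron-sized material, mix the same amounts at pH 5.4, with buffer-only and polymer-only controls, and see whether size and toxicity drop together. Screen with a dispersed, well-tolerated ratio that gives adequate signal.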